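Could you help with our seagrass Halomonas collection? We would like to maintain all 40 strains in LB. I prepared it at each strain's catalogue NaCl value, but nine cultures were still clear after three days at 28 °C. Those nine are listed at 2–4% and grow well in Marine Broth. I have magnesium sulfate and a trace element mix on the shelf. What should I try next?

Try LB at 8% NaCl, with no supplements. Halomonas often needs more salt in LB than in marine media, so copying the catalogue value can make an ordinary strain look nutritionally demanding. Expect higher salt to fix most failures among strains with low listings.

1. Combine 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre, counting any salt in a premix. Prepare a fallback with 20 g, since some strains prefer less.
2. Preculture in both at 28 °C, beside Marine Broth to check viability. From frozen stock, wait 14 days before calling a failure.
3. Start replicate curves at OD600 0.05, each medium with its own blank, and read to stationary phase.
4. Choose the salt level using maximum OD600 and the slope of ln(OD600) over at least two exponential hours.
5. Confirm by subculture, then record medium and NaCl together.

Leave anything that fails at the catalogue value, 2% and 8% in Marine Broth. Magnesium might help, but call it a requirement only if adding it restores growth.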